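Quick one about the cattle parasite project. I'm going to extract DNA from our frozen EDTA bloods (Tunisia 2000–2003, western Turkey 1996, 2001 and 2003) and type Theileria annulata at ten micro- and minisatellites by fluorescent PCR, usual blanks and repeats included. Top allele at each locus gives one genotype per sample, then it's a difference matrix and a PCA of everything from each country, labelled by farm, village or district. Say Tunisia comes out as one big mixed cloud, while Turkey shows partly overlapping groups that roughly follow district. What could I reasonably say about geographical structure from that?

The PCA puts samples with similar predominant genotypes close together, so groups that follow district mean parasites from the same district tend to be more alike. The overlap means that plenty of variation is still shared.

I did wonder whether pooling years could make change over time look like geography. For that, districts would need to have been sampled in different years, and allele frequencies would have to shift appreciably across several loci within seven years at most. Endemic T. annulata populations are large and diverse, the vector ticks manage roughly one generation a year, and carrier cattle hold infections for years, carrying the same alleles between seasons. Drift over so few transmission cycles should be slight. It is even less likely to have erased real structure in Tunisia's shorter window, so I'm comfortable pooling the years.

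You can reasonably say that western Turkey shows modest geographical structure at district level, consistent with somewhat restricted movement of cattle and ticks, although the districts aren't isolated populations. Tunisia shows no evident structure among the sites sampled at the resolution of these ten markers, which is consistent with more extensive mixing there.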